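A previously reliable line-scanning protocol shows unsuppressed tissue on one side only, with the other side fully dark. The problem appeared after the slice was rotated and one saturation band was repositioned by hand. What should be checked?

Check the position and angle of the band that was moved by hand. Most likely it no longer follows the rotated slice, so it is tilted, offset or on the wrong side. The dark side shows that the saturation pulse itself works.

Compare the numerical settings with the last good protocol. Both bands should have the same orientation and thickness, with their centres on opposite sides of the line, each offset by half the gap plus half the band thickness. Look in all three planes, because a band can seem right in one and be tilted in another. Also confirm that it is still enabled, and that the rotation hasn't swapped the readout and phase directions. The cleanest fix is to reload the original protocol and rotate the slice and bands together, or type in the values.

Then take a phase-encoded image with a full field of view, with the bands on and off. A wedge of signal beside the line means a wrong angle, and a parallel strip means a wrong offset. Signal beyond the band's far edge means it no longer covers the head, so add an overlapping outer band, since thickening it would blur the line. No change on that side means the band is off or misplaced altogether.

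If the band is in the right place but only dims the tissue, the rotation may have moved it into an area of weak transmit field. A B1 map will show this, and a higher saturation flip angle or a dielectric pad may help. If only the scalp stays bright, suspect chemical shift of fat, and add fat suppression or extend the coverage. A curved or displaced edge suggests off-resonance, so redo the shim and frequency adjustment for the new geometry.

Should it remain unclear, run the old and new protocols on a phantom. If only the new one fails, rebuild it from the old, one change at a time.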